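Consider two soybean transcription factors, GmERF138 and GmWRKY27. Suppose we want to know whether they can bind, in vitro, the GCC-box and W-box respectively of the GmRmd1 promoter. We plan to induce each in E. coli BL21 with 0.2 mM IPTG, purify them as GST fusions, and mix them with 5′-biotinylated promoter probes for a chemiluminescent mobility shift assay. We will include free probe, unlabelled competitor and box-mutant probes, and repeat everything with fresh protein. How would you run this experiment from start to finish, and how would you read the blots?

I first ask what separates a protein lane from free probe besides the transcription factor: GST, buffer and trace bacterial proteins. Could GST cause the shift? It has no appreciable sequence-specific DNA affinity, and it is equally present with wild-type and mutant probes, so it would have to recognise the box itself to fool me. That is very unlikely, and a GST-only lane checks it cheaply.

Would everything else cancel between wild-type and mutant probes? Poor labelling or annealing could mimic lost binding, but a deficit that large would show in the free-probe bands. I would match lengths and flanks, and compare shifted fractions.

I would induce with 0.2 mM IPTG overnight at about 16°C, purify on glutathione resin with high-salt washes, exchange into one buffer and check integrity by SDS-PAGE. I would minimise EDTA because WRKY needs zinc. Next I would incubate roughly 20 fmol of annealed 30–50 bp probe with 0.1–1 µg protein and poly(dI-dC) for 20 minutes, adding 50- to 200-fold unlabelled wild-type or mutant competitor beforehand where required. I would run a cold 6% native gel in 0.5× TBE, transfer to positively charged nylon, UV-crosslink and detect with streptavidin-HRP.

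I would call binding specific if a shifted band grows with protein, fades with wild-type but not mutant competitor, and is absent or much weaker with mutant probe and GST alone. Reproduced with fresh protein, that establishes box-dependent binding in vitro, though not regulation in soybean.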